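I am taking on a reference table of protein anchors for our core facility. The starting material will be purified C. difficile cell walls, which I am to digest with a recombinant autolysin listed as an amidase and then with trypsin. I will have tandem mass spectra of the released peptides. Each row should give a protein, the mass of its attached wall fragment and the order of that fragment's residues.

The last column needs the most care, because neither the enzyme's listing nor an accurate mass can fill it. Protein freed from intact cells by the catalytic domain of CD27L, a presumed amidase, carries stems that lack L-Ala and start at D-Glu. That is known for a single overexpressed, tagged protein in one strain. Whether purified walls and my enzyme behave likewise is open, so I have to look.

I will end each peptide at its sorting-motif threonine and allow untrimmed stems, stems lighter by 71.037 Da, their dimers and sugar-bearing forms.

Any hit at +372.164 Da has two readings: an intact tripeptide, or a trimmed tetrapeptide ending in Ala. The trimmed form loses Glu (129.043 Da) while keeping Ala, leaves y ions at +243.122 Da, and also loses 89.05 Da. The intact form is predicted to lose Ala (71.037 Da) or Ala with Glu (200.080 Da). I must discount ions that the protein's own residues could produce.

A row will get an order only when its fragments agree. The others will get a composition and the word "unresolved."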